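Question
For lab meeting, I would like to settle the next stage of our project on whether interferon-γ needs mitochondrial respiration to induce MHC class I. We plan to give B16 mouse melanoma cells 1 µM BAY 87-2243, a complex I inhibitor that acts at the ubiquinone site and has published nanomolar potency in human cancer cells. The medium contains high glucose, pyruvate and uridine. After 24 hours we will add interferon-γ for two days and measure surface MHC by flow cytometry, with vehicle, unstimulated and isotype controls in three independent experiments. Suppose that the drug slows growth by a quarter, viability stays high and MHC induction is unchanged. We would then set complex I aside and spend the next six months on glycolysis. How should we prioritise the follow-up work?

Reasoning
Before giving six months to glycolysis, I need to know what unchanged MHC would exclude. A failed interferon response or nonspecific staining would show up in the unstimulated and isotype controls, and high viability makes selection of a few survivors unlikely. Those explanations can go.

Did the drug actually stop complex I? One micromolar sounds generous, but the potency comes from human cells, and B16 is a mouse line. The complex is well conserved, yet small differences in a binding pocket can matter, and a lipophilic compound can be lost to serum and plastic over three days. I do not know that either happens here. Slower growth is tempting evidence, but a quarter could reflect full inhibition, partial inhibition or another target altogether.

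The medium is why growth tells me so little. Glucose supplies ATP, uridine bypasses the respiratory requirement for pyrimidine synthesis, and pyruvate accepts electrons through lactate dehydrogenase, regenerating NAD+ and supporting aspartate production. This is essentially the recipe for growing cells that have no mitochondrial DNA. It keeps my cells healthy by replacing much of what respiration does. If interferon-γ needs complex I to maintain redox balance, I could have blocked it completely and supplied the rescue in the same dish. The result would then show only that complex I is dispensable when that support is provided.

Both possibilities survive, and both are cheap to settle. I will repeat the experiment with and without pyruvate, using dialysed serum throughout and keeping glucose and uridine. In parallel wells I will measure oxygen consumption when interferon is added and at harvest, asking whether rotenone lowers it any further. If it does, the block was incomplete and the negative result cannot count. If respiration is suppressed and induction fails only without pyruvate in viable cells, redox support becomes the lead. If induction survives both, I can drop complex I with reasonable confidence, though not the whole respiratory chain, which has other electron inputs.

My proposal at lab meeting will be a few weeks on that experiment, with the glycolysis commitment waiting for its outcome.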